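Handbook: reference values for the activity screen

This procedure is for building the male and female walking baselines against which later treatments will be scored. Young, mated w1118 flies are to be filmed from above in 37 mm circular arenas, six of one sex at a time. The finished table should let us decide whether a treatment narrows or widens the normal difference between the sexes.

1. Set the internal height to 3 mm. Dropping to 2 mm for cleaner tracks moves female locomotion about 1.5 times as far as male locomotion, relative to normal variation, and can skew the baseline gap.
2. Divide each arena 3 mm from its wall and tabulate edge and centre separately. Combined values can mask changes in males' central moving time and spacing.
3. Enter one mean across flies per video for each metric and zone. Swapped identities have little effect on these means.
4. Record treated groups identically, so their scores are comparable with the baselines.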